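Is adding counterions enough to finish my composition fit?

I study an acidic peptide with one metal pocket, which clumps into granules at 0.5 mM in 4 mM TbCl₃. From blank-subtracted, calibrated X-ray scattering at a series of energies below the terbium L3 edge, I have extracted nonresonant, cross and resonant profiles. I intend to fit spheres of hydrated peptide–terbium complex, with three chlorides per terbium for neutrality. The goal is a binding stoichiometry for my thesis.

A number from that fit would label trapped terbium salt as bound metal, potentially turning a couple of ions per peptide into tens. Adding chloride to the complex still assigns every terbium to a peptide, and the blank cannot cancel salt enriched within granules.

Make TbCl₃ its own phase, mixed with peptide·Tbₓ and water. Let complex (1) and salt (2) have independent volume fractions φ and densities d. With formula masses M and electron counts Z, calculate:

nᵢ = φᵢdᵢN_A/Mᵢ

Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_water

n_Tb = xn₁ + n₂

Fit your profiles in one run as Δρ², Δρ·n_Tb and n_Tb², each multiplied by the same lognormal-sphere intensity. Put x in the thesis, because n_Tb/n₁ still contains salt. A value somewhat above one is reasonable, as spare carboxylates can also bind.

The division between phases is not unique, so show chi-squared versus x and state your parameter bounds. Support for this model is still narrow. Test your value on washed, redispersed granules, using ICP-OES for terbium and UV absorbance for peptide.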